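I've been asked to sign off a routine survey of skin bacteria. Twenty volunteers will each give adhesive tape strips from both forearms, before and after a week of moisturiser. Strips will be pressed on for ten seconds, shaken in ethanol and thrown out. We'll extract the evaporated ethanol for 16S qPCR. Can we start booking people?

We choose a collector for its grip, then rely on it to let go. Whenever only the released fraction is analysed, the count reflects the release procedure as well as the original load.

Here that means tape and ethanol, and poor recovery could push both visits below detection, hiding any moisturiser effect. I know that fungal spores soaked off adhesive PCR film this way can lose all their qPCR signal. Since the mechanism is unknown, I can only suspect the same for skin bacteria.

Bookings should wait for a recovery check. With spores, beating the film itself roughly equals direct pipetting, provided the adhesive holds together, so I'll try that here. I'll dry tenfold bacterial dilutions onto our tape, then compare the ethanol route with beating loosely folded 3 × 1 cm pieces in 800 µL of lysis buffer. Unused tape and tape-free aliquots will run alongside. If the glue clumps I'll change tape, and I'll approve a route only when its copy numbers approach those of the aliquots.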